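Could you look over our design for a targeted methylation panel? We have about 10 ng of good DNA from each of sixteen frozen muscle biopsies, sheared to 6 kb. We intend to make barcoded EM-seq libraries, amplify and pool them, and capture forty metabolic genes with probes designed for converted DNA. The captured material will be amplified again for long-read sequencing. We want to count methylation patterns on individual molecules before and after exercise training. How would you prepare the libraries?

Denature in about 67% formamide at 80 °C before the APOBEC step, in place of the customary 20% at 85 °C. The hotter treatment gives less library from fragments this long, most likely because one heat-induced break makes a strand unamplifiable. Capture can only enrich what survived, and your two rounds of PCR could disguise a poor library as plenty of DNA.

Once TET2/BGT protection is finished, bead-purify each sample into 6.6 µL and mix in 13.4 µL formamide. Give it 10 minutes at 80 °C, then move it straight to ice. Make it up to 100 µL with the deamination reagents. There is no need to purify first, as the enzyme copes with 13.4% formamide. Afterwards, clean up, amplify with a long-range polymerase that accepts uracil, and clear out short products before pooling.

These settings are not a proven optimum, and their value for capture is an inference. Pilot both denaturations on one divided sample with identical cycling, especially if your kit's enzyme formulation or reaction volume differs. Compare unique on-target molecules at equal depth, and confirm conversion before capture with an unmethylated control.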